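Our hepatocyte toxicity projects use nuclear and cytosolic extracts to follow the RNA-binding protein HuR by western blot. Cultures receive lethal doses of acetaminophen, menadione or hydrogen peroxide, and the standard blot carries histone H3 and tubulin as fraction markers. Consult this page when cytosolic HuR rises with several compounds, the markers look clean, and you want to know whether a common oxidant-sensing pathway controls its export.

1. Probe for another soluble nuclear protein of similar size. Use a paralog only if it is expressed, nuclear and unlikely to share the regulation. Histone H3 stays on chromatin even when nuclei leak, so clean markers cannot demonstrate selective export.

2. Blot both proteins for every compound, using matched harvests that begin before cells rupture. One compound may release HuR selectively while another releases many proteins.

3. Compute C/(C+N) from background-subtracted cytosolic and nuclear bands, scaled to equal cell equivalents. Compare changes with untreated replicate variation. Image both proteins too, because extraction itself can release them.

4. Interpret compounds individually. If HuR moves alone, report selectivity relative to the comparator. If both move, report release that is not specific to HuR. Demonstrating leakage takes a direct test, such as an inert nuclear reporter.

5. Follow selective responses with inhibitors and genetics. An antioxidant block alone is ambiguous, because keeping cells alive may prevent all release.

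6. Test function by depletion and rescue with cytoplasm-restricted HuR, since nonspecifically released protein can still act.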